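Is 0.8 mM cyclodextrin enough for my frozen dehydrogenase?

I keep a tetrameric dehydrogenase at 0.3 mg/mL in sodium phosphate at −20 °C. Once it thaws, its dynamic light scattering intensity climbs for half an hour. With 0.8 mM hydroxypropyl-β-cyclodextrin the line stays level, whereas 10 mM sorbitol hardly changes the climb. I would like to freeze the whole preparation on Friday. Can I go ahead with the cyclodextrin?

Calling that dose protective would confuse arrested aggregate growth with rescued enzyme. The damage happens before you start recording, and the biggest particles dominate the signal. If they simply stop growing, you get a level line even when almost nothing remains soluble.

Submillimolar cyclodextrin does reduce damage to some proteins, but an enzyme can need tens of times the dose that levels its trace. The evidence covers few proteins and the difference is unexplained, so test yours first.

1. Freeze aliquots with each additive, from well below 1 mM to tens or hundreds of millimolar. Include an additive-free sample and keep some enzyme unfrozen. If you try polysorbate 80, stay around 0.2–0.8 mM.

2. Thaw, centrifuge and read the supernatant's protein absorbance, A. With A₀ from the never-frozen enzyme, the precipitated fraction is 1 − A/A₀. **Choose the dose where this reaches zero.** Sorbitol could win here despite its poor trace. Bear in mind that a benchtop spin may leave particles that an ultracentrifuge would remove.

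3. Use the kinetics to describe growth. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], with v₀ the additive-free rate, L the dose and h the steepness. The half-effect dose L₅₀ is not a storage dose, and a submillimolar value especially needs checking.

4. Look at the hydrodynamic radii from the first reading. A population sitting near a micron has already aggregated. Avoid relying on number-weighted plots, which favor small particles even after heavy precipitation.

5. Examine the supernatant by sedimentation velocity, calorimetry or circular dichroism. Soluble material may be small associates instead of tetramers, and a missing melting transition means folded protein has been lost. High cyclodextrin doses can themselves destabilize a protein.

None of this establishes activity, so run your enzyme assay before committing the batch.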